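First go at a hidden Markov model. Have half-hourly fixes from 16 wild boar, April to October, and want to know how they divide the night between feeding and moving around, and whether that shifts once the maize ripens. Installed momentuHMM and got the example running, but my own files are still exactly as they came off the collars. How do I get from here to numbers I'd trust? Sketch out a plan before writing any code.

Start with cleaning, which is most of the work. Keeping the originals untouched, remove duplicates, impossible jumps, off-animal fixes and the first few days after capture. Project to UTM and plot every track.

Align fixes to 30 minutes in UTC, leaving short gaps as missing and splitting tracks at gaps over about two hours.

Fit three states (resting, feeding and travelling), since boar also rest at night, using gamma steps and von Mises turns. Try around 25 sets of starting values, then check pseudo-residuals and mapped states. If travelling includes slow, winding stretches, you may be missing wider-ranging foraging. Try a fourth state for it, keeping it only if it maps coherently and leaves travelling fast and direct. Visit some feeding clusters, since slow movement could be wallowing.

Add time of night and local ripening dates as transition covariates. Compare each boar's sunset-to-sunrise budget before and after ripening, bootstrapping animals for intervals. Report hours as well as proportions, because nights lengthen as maize ripens.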